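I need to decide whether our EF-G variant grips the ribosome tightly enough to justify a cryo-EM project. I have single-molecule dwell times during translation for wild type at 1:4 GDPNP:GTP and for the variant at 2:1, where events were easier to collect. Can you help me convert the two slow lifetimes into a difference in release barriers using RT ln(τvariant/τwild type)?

Hold off, because your buffers alone could produce a severalfold difference. EF-G seems to escape by replacing GDPNP with GTP while ribosome-bound, so extra analog prolongs its stay.

Measure both proteins at 1:4, 1:1 and 2:1, plus GTP alone, holding total nucleotide constant. Fit each condition's slow fraction and bleaching-corrected slow lifetime separately, then compare proteins at matched ratios. If lifetimes are flat across ratios, use your formula. If they rise, that is indirect evidence of exchange, and even a matched difference could reflect nucleotide handling rather than grip.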